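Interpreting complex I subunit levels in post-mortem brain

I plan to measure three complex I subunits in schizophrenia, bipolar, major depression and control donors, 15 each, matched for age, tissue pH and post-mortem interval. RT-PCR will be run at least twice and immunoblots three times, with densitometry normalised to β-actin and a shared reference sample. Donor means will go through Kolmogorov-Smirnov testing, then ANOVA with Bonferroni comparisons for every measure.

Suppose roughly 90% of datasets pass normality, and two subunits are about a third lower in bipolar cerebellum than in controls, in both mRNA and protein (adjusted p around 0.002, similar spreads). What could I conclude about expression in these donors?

About a tenth of the datasets fail normality, so it is fair to ask whether ANOVA could have manufactured these differences. That would take severe skew or extreme donors, most dangerously with unequal group sizes and variances. Here the groups are equal and the spreads similar, conditions under which ANOVA tolerates moderate non-normality well. An extreme donor would also inflate one group's spread and usually weaken significance. An adjusted p near 0.002 would have to be wrong about 25-fold to reach 0.05, and the same reduction appears in both mRNA and protein. The choice of test is therefore very unlikely to matter for these findings, and matching makes age, pH and post-mortem delay poor explanations.

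You can conclude that these two complex I subunits are expressed at about one-third lower levels, relative to β-actin, in the cerebellum of your bipolar donors than in the matched controls, at both transcript and protein level.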